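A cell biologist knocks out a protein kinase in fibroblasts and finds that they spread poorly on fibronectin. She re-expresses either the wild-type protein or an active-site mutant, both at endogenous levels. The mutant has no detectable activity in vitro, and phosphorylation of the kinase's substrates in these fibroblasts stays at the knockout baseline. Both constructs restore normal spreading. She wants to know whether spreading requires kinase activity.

Rescue data reflect everything a replacement protein can do, including catalysis and partner binding. When an active-site mutant fails to rescue, either function may have been damaged, and variants inactivated by other routes are needed to tell which.

Here the mutant rescues, so there is no failure to explain. Its inactivity was verified in the same cells, and no endogenous enzyme remains. Compare both lines with the knockout across independent experiments, as usual, and report that kinase activity appears dispensable for spreading under these conditions. A larger mutant panel is unnecessary.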